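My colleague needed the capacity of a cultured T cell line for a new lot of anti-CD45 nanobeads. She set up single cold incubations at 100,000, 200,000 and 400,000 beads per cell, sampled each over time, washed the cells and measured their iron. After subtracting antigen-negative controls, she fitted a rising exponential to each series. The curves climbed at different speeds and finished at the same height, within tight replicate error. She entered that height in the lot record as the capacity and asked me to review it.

Compare the final heights across doses first, because that decides whether the entry can stand. Here, quadrupling the bead supply left the plateau unchanged.

A single incubation understates capacity when the suspension runs short of beads able to bind. This may happen even with most beads unattached, if only a small share have suitable antibody on their surface. The warning sign is a plateau that climbs with dose, and the remedy is to keep exchanging the suspension for fresh beads until the load is steady.

Her data show no such dependence. The largest dose supplied four times as many usable beads as the smallest, whatever their share of the lot, and the cells took no more. Reaching the same level sooner is what we expect when the cells themselves set the limit. She has also accounted for nonspecific binding.

I approve the analysis as it is. The shared asymptote, with its uncertainty, is the capacity of this line for this lot under her conditions, and repeated loading is not needed.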